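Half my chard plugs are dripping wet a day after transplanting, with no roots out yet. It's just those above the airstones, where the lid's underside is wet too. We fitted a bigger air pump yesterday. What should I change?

Turn the air down. The bigger pump is almost certainly throwing spray from bursting bubbles onto the lid and plugs. Fit a bleed valve to vent the excess, since throttling strains the pump, and aim for gentle bubbling. Refitting the old pump would also do.

If spray persists, move the stones between planting holes or fix a plastic baffle above each. Check too that there is about 2 cm between the bubbling surface and the plugs. Dry paper taped under the lid for half an hour will show whether you've cured it.

Stand the soaked plugs on paper towel for a few minutes without squeezing. One wet day is unlikely to harm chard. Until roots reach the solution, check all the plugs daily and water any that are drying out.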